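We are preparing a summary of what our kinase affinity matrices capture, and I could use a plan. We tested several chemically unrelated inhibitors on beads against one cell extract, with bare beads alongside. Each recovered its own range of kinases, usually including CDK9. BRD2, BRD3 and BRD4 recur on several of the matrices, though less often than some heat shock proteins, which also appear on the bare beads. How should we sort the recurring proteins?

Start by calling proteins background only if they are no more abundant on a matrix than on bare beads. Recurrence alone is not grounds for dismissal, because very different kinase ligands, VI16743 included, enrich the BET family. Avoid using kinase-inactive analogues as the baseline, as they may retain bromodomain binding.

Next, wherever BRD2, BRD3 and BRD4 rise together, list them as putative direct binders awaiting competition. This is the decision that most affects your summary. Filing them under CDK9 is tempting, but that kinase binds broad-spectrum matrices on its own, and only BRD4 of the three carries the motif for recruiting it. Do not rule out a ligand because it shows no recognizable acetyl-lysine mimic, since it may occupy the pocket nonetheless.

Finally, test each matrix, because enrichment leaves the route unproven. Use independent concentration series of soluble ligand, a BET bromodomain blocker and a CDK9-selective compound. Soluble ligand strips targets and partners alike. Sensitivity to the BET blocker, combined with staying put when CDK9 is removed, argues for direct contact. Tracking CDK9 under the selective compound argues for indirect capture.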